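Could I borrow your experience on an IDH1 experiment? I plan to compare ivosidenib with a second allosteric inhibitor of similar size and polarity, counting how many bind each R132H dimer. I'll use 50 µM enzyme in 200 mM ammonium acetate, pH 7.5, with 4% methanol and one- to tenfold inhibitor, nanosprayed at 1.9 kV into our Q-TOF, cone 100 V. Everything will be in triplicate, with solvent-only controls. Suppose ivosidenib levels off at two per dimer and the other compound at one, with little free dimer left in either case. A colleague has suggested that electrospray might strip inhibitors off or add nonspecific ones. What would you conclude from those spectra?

I'd conclude that ivosidenib binds two per R132H dimer and the other inhibitor binds one, over the range you titrated.

Electrospray can add or remove ligands, so let me think about what each would look like. Nonspecific adducts form when free compound is trapped with protein in a drying droplet. At tenfold excess you have hundreds of micromolar available, so that's possible, but it would give a ladder of third and fourth additions that grows with concentration. Your counts level off, which is how a fixed number of sites behaves.

What about stripping, with the cone at 100 V? Suppose the second compound really bound two and lost half in flight. Independent losses would give roughly a quarter free dimer, half singly bound and a quarter doubly bound. You'd have little free dimer and a population that stops at one. To get that artificially, nearly every dimer would have to shed exactly one ligand and hold on to the other, which is a contrived explanation. Meanwhile, a compound of similar size and polarity keeps both copies on the same protein under the same settings.

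The difference also makes structural sense. Allosteric inhibitors bind near the dimer interface, where one molecule can block or distort the second site, while another scaffold leaves room for two. I'd report stoichiometries of 2:1 and 1:1, inhibitor to dimer, and show the titration plateaus as the evidence.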